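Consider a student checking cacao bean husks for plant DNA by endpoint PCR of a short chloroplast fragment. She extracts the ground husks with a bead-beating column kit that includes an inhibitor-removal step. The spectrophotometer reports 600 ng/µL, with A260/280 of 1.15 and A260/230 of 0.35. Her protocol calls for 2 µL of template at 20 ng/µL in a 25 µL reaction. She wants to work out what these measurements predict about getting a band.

Absorbances add, so the reading at each wavelength is the sum of contributions from DNA and everything extracted with it. Phenolics can therefore raise the apparent concentration and lower both ratios. None of those absorbances measures an effect on polymerase.

Let f be the fraction of A260 due to DNA. The true concentration is then 600f ng/µL. Diluting by the reading divided by 20, here 30-fold, gives 20f ng/µL, so the reaction receives 40f ng. Even if f were only 0.05, that would be 2 ng, usually ample for a short, multicopy target.

Meanwhile, contaminants are diluted 30-fold and then another 12.5-fold in the reaction, or 375-fold overall. Whether they still inhibit depends on their identity, and hence on the extraction chemistry. Rejecting the tube on its ratios ignores this.

She should therefore run the diluted extract and accept it if the expected band appears beside a blank no-template control. The argument cannot guarantee success with husks. If it fails, she should try more and less template, and add an amplifiable spike to distinguish inhibition from scarce target.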